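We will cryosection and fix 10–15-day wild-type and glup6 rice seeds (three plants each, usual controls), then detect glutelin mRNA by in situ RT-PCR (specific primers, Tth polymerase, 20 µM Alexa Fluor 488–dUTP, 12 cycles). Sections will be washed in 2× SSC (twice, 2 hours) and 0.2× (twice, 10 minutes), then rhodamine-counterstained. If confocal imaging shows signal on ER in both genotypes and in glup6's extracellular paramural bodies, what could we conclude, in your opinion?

The signal here comes from a fluorescent nucleotide, so it is worth asking whether unincorporated Alexa Fluor 488–dUTP could cling to paramural bodies, which are dense with protein and wall material. Wild type cannot settle that, since it essentially lacks these structures.

For sticking to explain the result, however, a small, water-soluble, negatively charged molecule would have to stay bound through more than four hours of washing, including low-salt washes. Free nucleotide should diffuse out of a cryosection well within that time, whereas amplified DNA is retained in the fixed tissue. The usual controls for this method also include reactions without primers or polymerase, which receive the same labelled nucleotide. Any sticking would light up the bodies in those glup6 sections just as well. With those controls dark, this explanation can be set aside.

I would conclude that glutelin mRNA associates with the ER in both genotypes, and that in glup6 some of it is also mislocalised to the extracellular paramural bodies. Seeing this in all three plants per genotype would make it a sound qualitative finding. Because GLUP6 is a guanine nucleotide exchange factor for Rab5, the result supports a role for Rab5-dependent membrane trafficking in keeping this message correctly localised, while the remaining ER signal shows that ER association is not abolished. The images establish where the transcript is, leaving the fraction diverted and its route for later work.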